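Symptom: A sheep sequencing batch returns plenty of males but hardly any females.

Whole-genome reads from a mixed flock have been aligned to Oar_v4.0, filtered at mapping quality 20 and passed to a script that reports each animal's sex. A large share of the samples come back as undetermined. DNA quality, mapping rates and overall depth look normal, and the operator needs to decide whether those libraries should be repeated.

Likely cause: The script uses human limits for Rx, the X-to-autosome coverage ratio, and requires females to exceed 0.80. This reference puts ewes at approximately 0.74 and rams at approximately 0.42. Repeating libraries will reproduce the shift, and a tight interval near 0.74 does not itself indicate contamination or mosaicism.

Remedy: Reset the limits from the batch.

1. Normalize read counts by chromosome length, and divide X by each autosome in turn. The mean is Rx, and SE = SD/√26.
2. Plot identically processed samples, verify two modes and find their centers with k-means (k = 2).
3. Label the upper mode XX and place both limits between the modes. Begin by requiring Rx − 1.96 × SE > 0.65 for XX and Rx + 1.96 × SE < 0.50 for XY. Other samples remain undetermined.

Verification: The centers should differ about twofold. These limits have not been independently validated, so test them on animals of recorded sex, and recalibrate after changing the assembly or filters. Reserve mixture and karyotype investigations for samples outside both modes.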